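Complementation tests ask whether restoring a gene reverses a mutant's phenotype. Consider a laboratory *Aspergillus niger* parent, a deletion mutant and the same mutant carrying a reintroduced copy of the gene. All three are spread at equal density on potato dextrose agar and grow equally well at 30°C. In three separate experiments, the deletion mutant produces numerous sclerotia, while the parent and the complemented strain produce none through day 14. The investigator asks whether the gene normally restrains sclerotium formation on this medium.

The meaning of a bare parental plate depends on the direction of the change. When a mutant is suspected of losing sclerotia, the laboratory parent's zero conceals the defect. One must then induce the trait by growing about 25–100 conidia for six days at 30°C on malt extract agar with 1% (v/v) Triton X-100, since minimal and complete media do not support induction.

In this example, the deletion mutant produces numerous sclerotia unaided. The change is a gain, and the parent's zero is exactly the baseline needed to see it. Adding detergent would prompt the parent to form sclerotia as well and could blur the contrast.

The investigator should therefore analyse the existing plates in the ordinary way. For each plate, divide the sclerotia on well-separated colonies by the number of those colonies, and compare the three strains within each experiment. The return to zero after complementation ties the phenotype to the deleted gene. The results support the conclusion that the gene restrains sclerotium formation on potato dextrose agar, although they say nothing about fertility.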